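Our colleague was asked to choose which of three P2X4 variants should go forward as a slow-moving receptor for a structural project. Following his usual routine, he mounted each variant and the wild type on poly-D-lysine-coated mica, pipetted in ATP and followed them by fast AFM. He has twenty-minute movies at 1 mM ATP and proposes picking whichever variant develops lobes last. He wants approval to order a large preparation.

The order should wait, because this ranking may reflect how each variant sticks to the coating. Loosely adsorbed wild-type P2X4 can rearrange within seconds, whereas polylysine appears to impose delays of minutes and a need for more ATP. Using one surface throughout does not cancel the problem, since variants may attach differently.

He should repeat the measurement on fresh, uncoated mica treated for 30 minutes with 1 M KCl and 10 mM Tris-HCl, pH 8.0. After rinsing into calcium-free imaging buffer and adsorbing protein, he should add 200 µM caged ATP, take a baseline, and apply the same calibrated flash to every sample while scanning at two frames per second. Wandering particles are acceptable. Aligning and averaging about ten at each delay recovers detail, provided he does not select for lobes.

He should rank the variants only once the wild type responds in seconds and UV alone has no effect. Evidence for the surface effect is limited, so the chosen variant should also prove slower than wild type in a supported bilayer.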